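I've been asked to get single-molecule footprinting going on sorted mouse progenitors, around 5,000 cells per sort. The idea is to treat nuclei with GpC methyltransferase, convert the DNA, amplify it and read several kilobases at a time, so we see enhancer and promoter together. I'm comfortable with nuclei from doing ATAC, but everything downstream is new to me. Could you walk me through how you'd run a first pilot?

Start with targeted amplicons in a plentiful cell line, then repeat at 5,000 cells. That is only about 30 ng of DNA, so retaining long molecules is your main challenge.

Prepare unfixed nuclei in low-bind tubes with minimal washing. Try 50 units of M.CviPI in 50 µl with 160 µM fresh SAM for 15 minutes at 37°C, replenishing enzyme and SAM halfway. Include a no-enzyme control and a 30 minute sample. Stop with SDS and proteinase K, then bead-purify gently.

Add unmethylated lambda and CpG-methylated pUC19, and convert enzymatically without shearing, since bisulfite breaks long DNA. At the denaturation step, heat 6.6 µl DNA with 13.4 µl formamide at 80°C for 10 minutes, chill, and deaminate directly in 100 µl. This probably preserves more long strands than the standard 20% formamide at 85°C, but compare yield and conversion under both on your cell line.

Amplify two or three 3 kb targets in duplicate, including an active promoter, plus the spike-ins. Use a uracil-tolerant polymerase, about 30 to 35 cycles, and converted-strand primers avoiding GpC and CpG. Enhancer and promoter must fit within one amplicon, and beyond about 5 kb you will probably need pooled sorts and native sequencing.

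Barcode for nanopore sequencing and collect a few thousand reads per target. Use a conversion-aware aligner and score GpCs, excluding those overlapping CpGs. Look for about 1% background or less, a heavily methylated open promoter, and protected stretches near 150 bases.

Collapse near-identical methylation patterns to estimate independent molecules. If there are fewer than about a hundred, pool sorts or shorten the amplicons.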